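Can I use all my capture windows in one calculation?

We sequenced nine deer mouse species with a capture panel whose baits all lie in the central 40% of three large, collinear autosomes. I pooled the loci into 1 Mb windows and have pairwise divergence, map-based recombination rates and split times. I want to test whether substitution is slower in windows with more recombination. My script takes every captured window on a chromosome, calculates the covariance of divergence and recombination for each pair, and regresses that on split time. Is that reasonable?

Yes, run it as written. The case to worry about is a dataset that reaches the chromosome tips. Where the tips have both high recombination and extra substitutions, they can turn the pooled covariance positive while the interior covariance is negative and falling. Your baits cover only the central 40%, so those regions never enter your calculation, and nothing needs to be discarded.

Your regression slope estimates twice the covariance of substitution rate with recombination. If the values are negative and become more so for older splits, substitution is slower in the more highly recombining windows. That would fit more efficient purifying selection, although it would not exclude variation in mutation rate. Look at exon density and GC content before settling on an explanation.

Stay with covariance, because a correlation's denominator grows as divergence spreads out over time. For error bars, bootstrap blocks of windows jointly across all pairs, as the pairs are not independent.

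Reports from other labs are mixed, so test your three chromosomes individually, and describe the result as applying to the captured central regions.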